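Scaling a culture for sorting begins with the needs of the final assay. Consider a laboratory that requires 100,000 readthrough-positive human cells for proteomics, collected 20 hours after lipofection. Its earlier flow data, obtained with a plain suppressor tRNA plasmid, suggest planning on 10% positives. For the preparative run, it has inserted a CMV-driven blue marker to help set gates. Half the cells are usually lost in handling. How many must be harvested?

The required harvest is N = E/(f × r), where E is the desired yield, f the positive fraction of all live cells and r the recovery. The old fraction gives two million cells, but it belongs to a different plasmid. Adding a strong Pol II cassette can depress Pol III tRNA activity enough to shrink f severalfold, to less than 2%, whether the genes lie in tandem or converge. Checking marker frequency or the brightness of positive cells may reveal nothing wrong.

Until the new construct has been piloted, allow a tenfold margin. Here N = 100,000/(0.01 × 0.5), or twenty million cells. This margin rests on limited evidence and should be replaced by a measurement.

Preferably, retain the plain plasmid, inspect it for other Pol II units, and co-transfect the marker. Pilot this mixture alongside the plain and combined plasmids, using equal copy numbers and promoterless filler. Add marker-only and inactive-cassette controls for background and size effects. Read early and at sorting time, because the shortfall can widen, and calculate N from the later fraction.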